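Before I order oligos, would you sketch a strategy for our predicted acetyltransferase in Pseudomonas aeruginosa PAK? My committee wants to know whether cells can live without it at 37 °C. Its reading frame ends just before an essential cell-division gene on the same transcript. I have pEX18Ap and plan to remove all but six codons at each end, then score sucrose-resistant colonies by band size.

The standard approach is to attempt that deletion and call the gene essential if it never appears, but ahead of an essential gene even a dispensable one can resist it. In PAK, lbcA behaves this way while accepting a co-oriented cassette. The evidence is one locus and bench experience without counts, which is reason enough to prepare for it at yours.

Alongside your deletion, clone aacC1 between arms of about 500 bp, pointing toward the division gene. Obtain integrants for both plasmids and resolve them on the same day on LB with 10% sucrose and no gentamicin. Check that the vector marker is gone, and examine roughly 50 colonies from each by PCR.

If the short deletion band appears, check the division gene's expression and work with that strain. If it doesn't, try the cassette replacement first, leaving the marker in place. Restore only the acetyltransferase gene before blaming it for any growth defect.

Order oligos for both designs, and tell your committee the gene is dispensable if either verified mutant grows at 37 °C.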